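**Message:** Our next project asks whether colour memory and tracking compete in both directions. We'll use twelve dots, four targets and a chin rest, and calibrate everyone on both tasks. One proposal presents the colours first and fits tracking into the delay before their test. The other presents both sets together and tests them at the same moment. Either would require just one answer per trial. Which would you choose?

**Reply:** Ask whether each proposal treats the competitors alike. When one task serves as the filler for another's delay, it probably becomes the observer's main concern, while the stored material must endure all of it. The filler can then do as well as ever despite real competition.

In your first proposal, tracking is the filler. You would be likely to detect its harm to memory, but could miss the reverse effect, which is half of your question.

Take the second. Tracking inside a retention interval can appear cost-free even with calibrated difficulty and no prior response. The evidence is modest and doesn't isolate timing from other design changes, but concurrent presentation can reveal costs in both tasks.

Give observers about 1.2 seconds to view colours and ringed targets together. Keep the whitened discs visible during motion, with all objects at least 2.5 degrees apart. Bring up both probes when the dots stop. Choose the question at random, and withhold it until both probes are showing, so that observers cannot drop either task early.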